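Boil bacterial spores and they release dipicolinic acid, which absorbs ultraviolet light. Yet mutants with almost none can read high, because unidentified material absorbs there too, and replicates only repeat the error. A detector credits the target with whatever shares its wavelength.

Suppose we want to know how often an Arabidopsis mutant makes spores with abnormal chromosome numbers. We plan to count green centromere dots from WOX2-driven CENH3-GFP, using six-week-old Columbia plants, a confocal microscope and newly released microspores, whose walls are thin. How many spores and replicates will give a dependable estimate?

Here too, the sample may supply signal of its own, which no amount of replication averages away. The counterpart of the absorbing material is an autofluorescent dot that meiocytes, tetrads and young microspores can carry without any transgene. Since WOX2 labelling starts later, a normal spore could score one instead of five, suggesting massive chromosome loss.

Settle the stage before the sample size. Laboratories differ on this dot, so image bud series from reporter and nontransgenic plants at identical settings. It should vanish at the mid-uninucleate stage. Count late uninucleate spores, which are enlarged and vacuolate, with reporter dots in one decondensed nucleus. Then score three replicates of at least 100 through whole-nucleus z-stacks, alongside a normal diploid reporter line.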